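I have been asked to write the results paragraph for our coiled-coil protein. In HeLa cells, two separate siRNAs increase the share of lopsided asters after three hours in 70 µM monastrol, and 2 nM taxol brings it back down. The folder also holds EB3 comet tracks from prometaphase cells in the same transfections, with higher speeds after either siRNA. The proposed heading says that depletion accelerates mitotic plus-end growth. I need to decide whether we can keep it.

What is holding up that heading? If it were only the asters, I would object. Asymmetry that taxol corrects can follow the loss of an assembly promoter as well as the loss of an inhibitor, so it cannot give me a direction. I would need cold regrowth and purified-protein assays to assign a role, and comet tracking to say anything about speed.

But we have tracked the comets, in mitotic cells from the same transfections. Faster growth is something we measured, and I am not asking aster shape to stand in for it. The usual reading is right here, and this heading needs no further experiments.

I will lead with the EB3 speeds, give the asymmetry and its rescue as supporting evidence, and cite the agreement between siRNAs for specificity. The evidence on how often asters mislead is thin, and labs report mixed results, so the concern may not apply in every system. The check for ours is to put speed and asymmetry side by side for each siRNA. They agree, and the heading stays.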